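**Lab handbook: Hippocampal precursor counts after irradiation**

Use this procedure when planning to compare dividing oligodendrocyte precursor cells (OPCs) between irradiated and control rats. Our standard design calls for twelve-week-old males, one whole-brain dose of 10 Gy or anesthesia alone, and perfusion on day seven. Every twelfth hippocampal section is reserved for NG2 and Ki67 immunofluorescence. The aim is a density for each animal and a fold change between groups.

1. **Stain for Iba1 alongside NG2 and Ki67.** Dividing microglia can be NG2-positive in these animals, so the two markers alone do not identify an OPC.

2. **Never assign identity by branching.** Most microglia keep extensive processes while dividing.

3. **Pilot a few brains from both groups.** Dividing microglia are about eight times as abundant on day seven, so control brains cannot stand in for irradiated ones. Include single stains and a slide lacking NG2 primary to reveal bleed-through and background.

4. **Record c, the share of NG2+/Ki67+ cells that are Iba1+, for each group.** Use 0.5 µm confocal steps and require Iba1+ cytoplasm around the nucleus, so that neighbors are not miscalled.

5. **Multiply the pooled fold change by (1 − c_irradiated)/(1 − c_control).** OPC division really does rise, and pooling overstates that rise only when c is higher after irradiation.

6. **Choose the count.** Keep pooled values when both shares are negligible. Otherwise, try Iba1 exclusion first, use extra NG2/Iba1/PDGFRα sections to see whether only the retained cells carry the second OPC marker, and enter both dividing populations per cubic millimeter.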